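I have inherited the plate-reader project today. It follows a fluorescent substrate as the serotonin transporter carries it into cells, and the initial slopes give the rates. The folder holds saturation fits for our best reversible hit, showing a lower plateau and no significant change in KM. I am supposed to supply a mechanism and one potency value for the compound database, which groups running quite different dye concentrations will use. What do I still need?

I need IC50 at both ends of the substrate range. Shallow slopes give loose KM estimates, so a real decrease could be hiding there. If transporting dye leaves more carriers facing inward, and our hit prefers them, potency could rise around threefold. That figure is thinly supported and may differ for dye.

I'll run parallel titrations at KM/20, KM and 5 × KM, keeping slopes linear and preincubation identical. If the confidence interval for IC50(low)/IC50(high) lies above 1, I'll record an uncompetitive component and list each potency with its dye concentration.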